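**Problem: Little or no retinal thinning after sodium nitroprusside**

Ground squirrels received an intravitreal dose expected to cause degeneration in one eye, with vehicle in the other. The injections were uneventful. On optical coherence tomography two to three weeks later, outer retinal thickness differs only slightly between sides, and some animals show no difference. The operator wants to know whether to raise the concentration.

Concluding that the dose failed could misclassify animals with two damaged retinas as nonresponders. Nitroprusside can injure the vehicle-injected eye, and equal losses produce a difference of zero. True nonresponders also occur, so distinguish the two before changing the dose.

1. Have a masked grader search volume scans of both eyes for disrupted outer bands. Lesions are patchy, so inspect several locations.
2. At registered sites, calculate 1 − follow-up thickness/baseline thickness for each eye, using day 14 or later.
3. Subtract the mean loss in separate animals given only vehicle from the mean loss in drug-injected eyes. Count each animal once.
4. Repeat that comparison for the opposite eyes, and report how many have lesions.

Two stable eyes suggest nonresponse, whereas two eyes that have thinned beyond controls suggest bilateral injury.

If baselines or controls are missing, use whichever you have, or scan matched unexposed animals. With no outside reference, report only the difference between sides and say that it may understate the damage. The average bias is unknown, so no fixed correction is justified.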